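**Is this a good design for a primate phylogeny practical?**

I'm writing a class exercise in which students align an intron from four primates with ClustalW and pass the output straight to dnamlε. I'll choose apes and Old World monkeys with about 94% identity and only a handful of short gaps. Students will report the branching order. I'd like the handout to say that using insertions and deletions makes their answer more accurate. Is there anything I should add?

**Best answer**

Your students' gaps will be placed by ClustalW and then counted as evolutionary evidence. That matters even when the alignment looks tidy. On small simulated trees at your level of identity, dnamlε recovers the branching order more often when it has the true alignment. With ClustalW's version, the whole advantage goes, and treating gaps as missing does as well or slightly better. Real introns could easily suffer likewise, so drop the promise of greater accuracy.

For an extension, have the class simulate a few hundred families resembling the intron in length, divergence, gap sizes and tree shape. They should remove the gaps, realign with ClustalW, and score both methods against the generating trees, accepting a win only if it exceeds sampling error.

You could also introduce dnamlε in a later session on relative branch lengths. With mostly single-base indels, it retains an advantage on a score combining those lengths with branching order.

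For this practical, have students build their maximum-likelihood trees with gaps as missing data.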